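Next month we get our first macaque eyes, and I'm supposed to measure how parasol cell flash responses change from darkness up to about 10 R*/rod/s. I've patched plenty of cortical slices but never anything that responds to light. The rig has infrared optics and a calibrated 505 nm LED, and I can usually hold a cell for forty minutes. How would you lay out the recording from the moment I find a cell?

Work from darkness upward, and aim to finish in thirty minutes. I'd start cell-attached, which is stable and avoids washout. Use whole-cell near the chloride reversal potential if you need excitatory currents.

1. Seal under infrared, switch it off, and wait two or three minutes. Keep monitors and indicator lights shielded, since stray light acts as a background.
2. Confirm On or Off polarity with a brief, dim step. Avoid bright search stimuli, because isolated retina barely regenerates pigment.
3. Spend five minutes on the dark series, ideally in a piece that has seen no backgrounds. Give 10 ms flashes in doubling strengths from about 0.001 to 0.06 R*/rod, interleaved two seconds apart, with twenty repeats and some blanks.
4. Record thirty repeats of a fixed weak flash on a reference background near 0.05 R*/rod/s.
5. Step through 0.01, 0.1, 1 and 10 R*/rod/s. Adapt for a minute at each, then give thirty repeats of three strengths, increasing them to keep responses measurable but small.
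6. Repeat the reference after each background, letting responses plateau. Sensitivity recovering to within about 25% argues against rundown. Returning to darkness is a poor check, at least for On parasols, because weak responses are suppressed there by an amount that depends on light history.

Plot response per R*/rod and time to peak against background. On cell gain may rise slightly from darkness to the dimmest background. In whole-cell recordings, track series resistance too.

Rehearse on dark-adapted mouse retina first, including the infrared dissection, with bicarbonate-buffered Ames' at 32 to 35 °C flowing at 6 to 8 mL/min.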